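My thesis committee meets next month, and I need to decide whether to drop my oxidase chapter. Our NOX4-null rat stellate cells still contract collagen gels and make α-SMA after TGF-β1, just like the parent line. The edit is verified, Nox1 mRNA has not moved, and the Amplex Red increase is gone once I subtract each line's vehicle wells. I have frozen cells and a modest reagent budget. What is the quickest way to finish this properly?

Keep the chapter for now, and undo that subtraction. It may have removed the explanation: cells without NOX4 can stop responding with extra peroxide yet produce more at rest. NOX1 can maintain this without being upregulated, while p22phox, which both isoforms need, becomes more abundant.

Subtract only cell-free blanks, then compute H₂O₂ / (mg protein × hours) for both lines with and without TGF-β1. This costs almost nothing and tells you the most. High, unresponsive output implies another source.

Afterwards, survey all isoforms plus Cyba (p22phox), Noxo1, Noxa1, Rac1 and the Nox2 partners, verifying shifts by western blot. Screen with diphenyleneiodonium near 2.5 µM, checking peroxide at 24 hours, markers at 48, and viability, since it is unselective.

Spend your budget on Nox1 siRNA before attempting a second knockout, which may fail. Both peroxide and α-SMA induction should decrease. Claim redundancy only once unedited cells and another line also require the double knockdown.

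Published experience is inconsistent, so your cells may behave differently, and these measurements will show whether they do.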